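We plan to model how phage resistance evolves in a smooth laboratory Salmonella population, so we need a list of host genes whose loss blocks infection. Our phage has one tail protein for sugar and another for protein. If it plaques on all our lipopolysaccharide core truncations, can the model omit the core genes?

The usual inference equates plaques with a dispensable sugar, but truncation removes both sugar and O-antigen. Plaques therefore mean either that the sugar was unnecessary or that losing O-antigen opened a bypass. The latter happens with Gifsy-1 on Typhimurium and is a risk here. Separating these explanations requires changing each factor alone. Hence, delete a side branch while retaining O-antigen, where the core permits, and separately remove O-antigen while retaining the core. Measure adsorption even where plaques form, and test protein knockouts in smooth cells. If the branch mutant resists until complemented, put that gene in the model.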